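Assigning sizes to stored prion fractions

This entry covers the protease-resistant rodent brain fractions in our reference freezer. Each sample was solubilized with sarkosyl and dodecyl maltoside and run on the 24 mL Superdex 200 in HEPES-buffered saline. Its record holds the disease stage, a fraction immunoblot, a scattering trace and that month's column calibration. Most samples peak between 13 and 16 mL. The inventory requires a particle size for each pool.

The usual practice is to read mass from the calibration, but this can make large multimers look like dimers. They probably bind the matrix until trailing micelles free them near BSA. Experience varies between laboratories, so verify each preparation.

1. Label tubes by elution volume only, because fraction order may not reflect size.
2. Run load and peak on sucrose velocity gradients with monomer and size standards. This step matters most because it avoids the matrix. Small oligomers remain near the top.
3. Match sample density to the top layer and include a detergent-containing gradient, to guard against reaggregation.
4. Inject a matched detergent blank, because micelles alone can produce the scattering peak.
5. Repeat the chromatography with both detergents in the buffer. Movement to about 9–13 mL points to adsorption.
6. Enter the sedimentation bound when results conflict. Add source, stage and standards, since late-disease particles mostly span hundreds of kilodaltons to megadaltons, while early-infection or freshly amplified material can be mainly small oligomers. Mark unchecked pools "size undetermined".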